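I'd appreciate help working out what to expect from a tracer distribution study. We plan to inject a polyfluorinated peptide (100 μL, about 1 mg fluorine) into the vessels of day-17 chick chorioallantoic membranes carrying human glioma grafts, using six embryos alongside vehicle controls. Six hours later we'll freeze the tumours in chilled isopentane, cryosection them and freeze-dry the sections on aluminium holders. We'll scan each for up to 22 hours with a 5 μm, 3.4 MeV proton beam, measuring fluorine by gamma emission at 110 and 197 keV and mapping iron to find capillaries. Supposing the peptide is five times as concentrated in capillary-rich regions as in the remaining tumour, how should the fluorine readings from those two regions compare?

The 110 and 197 keV lines come from excited fluorine-19 nuclei, so they report fluorine whatever its chemical origin. Any native fluorine, contamination or interfering reaction would add to both regions and pull their ratio towards one. To matter, though, that background would have to be a sizeable fraction of the signal in the poorer region.

Here that is unlikely. One milligram spread through a few tens of grams of embryo and membranes gives roughly 100 to 300 μg per gram of dry tissue, whereas soft tissue naturally holds a few μg per gram at most. Proton capture on oxygen-18 can produce the same lines, but the isotope is scarce and the reaction very weak. Even if the poorer region held only 50 μg/g of tracer fluorine, a background of 2 μg/g would merely turn 5 into about 4.8. Your vehicle sections will also reveal any contribution from holders or handling.

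The iron-rich capillary regions should therefore read about five times higher than the remaining tumour, once net gamma counts are normalised to beam charge and section mass per unit area.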